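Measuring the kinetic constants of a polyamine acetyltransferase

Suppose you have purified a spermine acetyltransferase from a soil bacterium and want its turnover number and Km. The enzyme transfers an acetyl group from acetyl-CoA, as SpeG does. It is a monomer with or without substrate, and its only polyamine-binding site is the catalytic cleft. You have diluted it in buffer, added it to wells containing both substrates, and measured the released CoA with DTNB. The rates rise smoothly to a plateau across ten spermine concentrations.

These rates can be fitted as they stand. Subtract matched enzyme-free blanks, convert absorbance to CoA with thiol standards, and confirm that no more than about 10% of either substrate was consumed. Then fit v = Vmax·S/(Km + S), where S is the spermine concentration, and inspect the residuals. Divide Vmax by the enzyme concentration to obtain turnover. Report the constants as apparent values at your acetyl-CoA concentration, along with the order of addition.

Adding buffer-diluted enzyme last can be misleading with SpeG itself. In that protein, polyamine also occupies an allosteric site between subunits, which may prime the enzyme, and a polyamine-free start can greatly understate its efficiency. SpeG is therefore diluted with polyamine, pre-incubated at each test concentration, and started with acetyl-CoA.

The soil enzyme, however, stays monomeric and binds spermine only where catalysis takes place. It has no site between subunits to fill, so sharing a reaction with SpeG is no reason to adopt that handling. The ordinary enzyme-last assay is appropriate.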